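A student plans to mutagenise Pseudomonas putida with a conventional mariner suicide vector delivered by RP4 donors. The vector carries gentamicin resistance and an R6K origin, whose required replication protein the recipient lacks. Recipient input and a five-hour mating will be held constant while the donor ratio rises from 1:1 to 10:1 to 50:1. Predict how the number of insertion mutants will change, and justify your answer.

Model answer: Free plasmid will not inflate the counts, because it cannot replicate in this recipient.

The design steadily increases one input to a productive step. Output in such series often peaks and falls, as harmful processes overtake the useful one. Enamel regrowth is an example: a very rich mineral solution gives disordered deposits, probably because spontaneous precipitation outruns guided growth.

Here more donors offer more transfers, but also more assaults on each recipient. Yield may therefore level off or drop, and a forecast of steady gains would overstate the library. This is a suspicion for P. putida, and the position of any peak must be measured.

In Escherichia coli the cause is known. Conventional vectors lack the entry-exclusion gene trbK, so recipients are mated repeatedly and can die. The student should repeat the series in triplicate with trbK inside the transposon, using a promoter and ribosome-binding site active in Pseudomonas. Total and edited recipients should both be counted, alongside a donor-free control. Survival that falls with donor excess and recovers with trbK would confirm the explanation.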